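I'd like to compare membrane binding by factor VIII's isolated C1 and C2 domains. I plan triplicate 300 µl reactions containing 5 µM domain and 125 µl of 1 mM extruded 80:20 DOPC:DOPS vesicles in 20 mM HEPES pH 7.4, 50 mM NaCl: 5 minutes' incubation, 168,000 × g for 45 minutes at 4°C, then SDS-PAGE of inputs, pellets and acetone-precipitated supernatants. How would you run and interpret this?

Each domain starts by leaving its storage buffer for 50 mM NaCl, where its basic, hydrophobic membrane-binding loops encounter about 417 µM lipid. Collisions are frequent, so five minutes should suffice for binding. During the spin, bound molecules travel with the vesicles while remaining in exchange with free protein, and free monomers of roughly 18 kDa sediment only slightly. The measurement therefore reflects binding in cold, low-salt buffer. Washing the pellet would let bound protein escape.

A domain could instead stick to its neighbours and pellet without a membrane. This is more plausible for C1, which has lost its usual contacts with A3. However, 5 µM is only about 0.09 mg/ml, and an hour at neutral pH, mostly cold, is mild treatment for a folded, soluble preparation. Aggregation would have to remove a substantial fraction to reverse a clear difference, which is unlikely after clarification. A vesicle-free tube measures that background directly.

An arriving domain might also find the surface crowded. Only about half the lipid faces outward, giving roughly 40 lipids, including eight phosphatidylserines, per protein. That allows substantial binding but leaves little spare capacity, so two strong binders could look alike.

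The assay should work as a comparison of binding under these conditions. Pre-spin both proteins in assay buffer, match their soluble concentrations, and run vesicle-free and DOPC-only tubes alongside. Confirm that both vesicle types pellet, remove supernatants promptly, and load equivalent proportions of each fraction. Calculate pellet/(pellet + supernatant), check the sum against input for acetone losses, and correct for vesicle-free background. Enrichment over DOPC indicates phosphatidylserine-dependent binding, and the larger corrected fraction identifies the better binder. Similar high fractions call for a lipid titration, while heavy vesicle-free pelleting would require a better buffer before comparison.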